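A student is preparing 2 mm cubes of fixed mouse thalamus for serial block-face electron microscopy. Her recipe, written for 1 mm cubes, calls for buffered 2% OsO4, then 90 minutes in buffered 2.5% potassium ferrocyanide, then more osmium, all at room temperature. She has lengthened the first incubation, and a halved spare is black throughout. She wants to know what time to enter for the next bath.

**1. Why not simply quadruple the time for double the thickness?**
That rule describes osmium penetration. Ferrocyanide can also remove osmium, surface first. Short baths can leave gradients, while very long ones at room temperature can disintegrate tissue.

**2. Is there a fixed safe limit?**
Labs disagree. Some report damage beyond about 12 hours, yet 17–22 hours at room temperature, followed by more osmium, can stain 2 mm brain blocks well.

**3. What should she do?**
She should follow a matching validated protocol completely, or test several durations and choose the shortest giving adequate edge and core contrast by electron microscopy.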